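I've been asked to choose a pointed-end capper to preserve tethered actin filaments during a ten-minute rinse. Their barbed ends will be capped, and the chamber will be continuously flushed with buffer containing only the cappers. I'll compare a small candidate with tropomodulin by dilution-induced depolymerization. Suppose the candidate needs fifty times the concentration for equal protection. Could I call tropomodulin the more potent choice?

I'd be ranking inhibitors from just one direction of a two-way process, and such rankings needn't survive reversal. Some cappers that look poor against shrinkage block growth at a hundredfold lower dose or less.

For that to mislead me, though, growth must contribute to the outcome. This rinse supplies no actin and sweeps away released subunits, so there is essentially no addition to block. The filaments' survival depends on subunit loss, exactly what I'll measure.

So yes, I could. I'll dilute well below 0.6 µM actin, fit single exponentials, and normalize to the control lacking a pointed-end capper. Given that result, I'll use tropomodulin at a concentration on its protection plateau.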